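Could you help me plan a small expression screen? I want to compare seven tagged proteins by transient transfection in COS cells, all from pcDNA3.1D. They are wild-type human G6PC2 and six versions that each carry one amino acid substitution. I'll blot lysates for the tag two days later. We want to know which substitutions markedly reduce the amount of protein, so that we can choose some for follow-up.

Most people would transfect the existing plasmids side by side and compare each band with wild type, and that is the right approach here.

A second vector matters when you want to explain a gap between related proteins, because a shared backbone can limit one far more than the other. Human G6PC2 trails G6PC1 badly from pcDNA3.1D in 832/13 cells, for instance, and catches up in pJPA5. You, however, are looking for large losses among point variants of G6PC2 itself, and one vector is enough for that. Variants such as His177Tyr and Tyr207Ser are low both in your system and from pJPA5 in 832/13 cells.

Use equal DNA amounts, and include wild type and an empty-vector control in every transfection. Add either of those known variants if you have it. Load enough lysate to see wild type clearly, with dilutions to keep the signals quantifiable. Correct for loading, express each variant as a fraction of wild type, and repeat with independent plasmid preparations.

Keep everything in pcDNA3.1D, and follow up the variants that are consistently far below wild type.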